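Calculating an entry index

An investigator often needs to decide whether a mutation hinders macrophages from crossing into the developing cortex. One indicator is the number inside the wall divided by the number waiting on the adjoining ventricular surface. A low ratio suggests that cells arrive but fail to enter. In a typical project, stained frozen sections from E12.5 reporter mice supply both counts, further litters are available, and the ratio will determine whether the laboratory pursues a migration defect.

The two counts survive histology unequally. Tissue anchors the numerator, whereas cells in the denominator are exposed and readily fall away, despite mounting on glass. The index is thus inflated. If the mutation also weakens adhesion, extra losses could conceal a real entry defect. Unprotected floating sections offer no remedy, because they shed cells irregularly.

Obtain both counts from stage-matched embryos as follows.

1. Fix the brain, starting with 4% paraformaldehyde, and surround it with agarose without breaching the ventricles.
2. Prepare vibratome slabs about 500 µm thick, avoiding needless transfers.
3. Gently pipette agarose onto each slab, lay a coverslip on top, and take it off after gelling. This second coat matters most, since it secures the newly exposed cells.
4. Label CD206 and ZO-1 with the coat in place.
5. In uniformly stained confocal planes distant from either cut, count cells on the surface and in the adjoining wall. Record area and volume, keep sampling consistent, and form each embryo's ratio.

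The technique has had little validation, and altered adhesion requires its own control. Confirm in both genotypes that reporter cells occupy the same positions before and after staining.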